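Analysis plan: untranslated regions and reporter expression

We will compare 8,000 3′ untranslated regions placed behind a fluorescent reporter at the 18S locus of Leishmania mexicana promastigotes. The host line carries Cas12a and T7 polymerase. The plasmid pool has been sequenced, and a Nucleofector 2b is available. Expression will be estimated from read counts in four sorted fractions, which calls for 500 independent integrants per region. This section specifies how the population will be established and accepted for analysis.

The required four million integrants will come from Cas12a cutting combined with the Lonza Basic Parasite Nucleofector kit. Homemade Tb-BSF is about twentyfold less efficient even with cutting, and would demand around 800 routine reactions of 10⁷ cells. Assuming 1% efficiency and 10⁸ cells each, four kit cuvettes suffice. We will purchase eight.

Each kit cuvette will receive washed cells in 100 µL of kit reagent, plus 20 µL of heat-sterilized DNA containing 10 µg each of linearized donor and validated 18S crRNA template. One X-001 pulse will be followed by recovery in 40 mL. Donor selection will begin at six hours, with Cas12a selection continued.

Because the kit's advantage is documented by a single laboratory, we will measure efficiency in a pilot cuvette, adjust the count, and measure again in the final pool. Limiting dilutions plated before appreciable growth will give efficiency as −ln(empty-well fraction) divided by input cells per well.

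Acceptance requires four million integrants, more than that carried at every passage, and sequencing that confirms representation against the plasmid pool.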